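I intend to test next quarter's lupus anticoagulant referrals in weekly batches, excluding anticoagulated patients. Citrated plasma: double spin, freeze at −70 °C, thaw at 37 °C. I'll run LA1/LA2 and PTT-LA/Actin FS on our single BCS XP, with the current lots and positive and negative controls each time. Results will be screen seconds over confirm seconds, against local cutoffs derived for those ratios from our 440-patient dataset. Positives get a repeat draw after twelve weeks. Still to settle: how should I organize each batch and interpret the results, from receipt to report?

Dividing by pooled normal plasma mainly corrects differences between lots and analysers. Could omitting it let weekly drift reclassify samples? Here the analyser and lots are fixed, the cutoffs were derived for these same raw ratios, and drift shared by screen and confirm largely cancels. Controls will reveal a material shift in either reagent. The raw ratios are suitable, with cutoffs reverified when lots change.

1. On receipt, check identity, tube fill, clots, haemolysis and anticoagulant history. Note pregnancy or acute illness.

2. Double spin to platelets below 10 × 10⁹/L, aliquot and freeze within four hours.

3. Thaw once at 37 °C for about five minutes, mix and test promptly. Review PT and thrombin time for undeclared anticoagulants or factor deficiency.

4. Accept the batch only if both controls meet their limits, and chart them weekly.

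5. Calculate LA1/LA2 and PTT-LA/Actin FS. A prolonged screen with a ratio above its own cutoff shows phospholipid dependence. Test a 1:1 mix with normal plasma when screens are prolonged, remembering that dilution can hide a weak inhibitor.

Report lupus anticoagulant as detected if either system is positive, and not detected if both are negative, giving times, ratios and cutoffs. Flag borderline results or unexplained prolongation for further testing. Call a positive persistent only when a repeat at least twelve weeks later is also positive.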